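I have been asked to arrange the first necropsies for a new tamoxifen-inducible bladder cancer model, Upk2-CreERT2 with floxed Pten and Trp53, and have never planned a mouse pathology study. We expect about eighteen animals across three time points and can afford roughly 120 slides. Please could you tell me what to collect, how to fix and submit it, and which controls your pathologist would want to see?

Collect broadly, but spend your slides on the bladder, and agree on trimming with the pathologist before the first necropsy. From every mouse, take bladder, urethra, kidneys with ureters, iliac lymph nodes, lungs, liver, prostate in males and anything abnormal. Record body weight, photograph the urinary tract, note hydronephrosis and freeze an ear sample for regenotyping.

Gently inflate the bladder with roughly 100 to 150 microliters of 10% neutral buffered formalin and tie the neck, because collapsed urothelium mimics hyperplasia. Inflate the lungs too. Fix in at least ten volumes for 24 to 48 hours, then transfer to 70% ethanol. Halve the bladder sagittally and submit it in pencil-labeled cassettes, listing ID, sex, genotype, age, tamoxifen dates and gross findings.

The essential controls are tamoxifen-treated, Cre-negative littermates matched for age and sex. If eighteen is your total, use four mutants and two controls per time point. Try to add two oil-treated Cre-positive mice at the last point to check for leak.

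Allow four H&E slides per mouse: two bladder levels, one for kidneys and one combining lung, liver and nodes. That uses 72, leaving 48 for extra controls, deeper levels and PTEN, Ki67 and keratin 5 staining. Hold other tissues as blocks, and practice inflation on a surplus mouse first.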